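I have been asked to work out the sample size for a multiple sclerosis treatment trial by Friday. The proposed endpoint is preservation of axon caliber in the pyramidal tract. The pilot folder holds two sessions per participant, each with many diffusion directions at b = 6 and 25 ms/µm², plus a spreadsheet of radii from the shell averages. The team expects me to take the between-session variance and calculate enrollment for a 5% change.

That variance tells me about precision, but I could end up powering a trial to detect glial change. I need to know first whether these signals behave like axons alone.

I can get two radii from the raw shells. I'll fit order-six harmonics under a Rician likelihood, keep the normalized zeroth- and second-order norms (spherical mean SM and spherical variance SV), and average coherent segments to roughly SNR 100. Then I'll solve r⁴ = ln(y₁/y₂)/(κ₂ − κ₁) for both y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3). The protocol's gradient amplitude G and pulse length δ give κ = 7γ²G²δ/(48D₀), with D₀ near 2.5 µm²/ms. Lacking low shells, I'll sweep parallel diffusivity D∥ across 2.0–2.6 µm²/ms.

The estimators should match nearly as closely as the sessions do. If they don't, and simulated noise can't explain it, could I just use SV? No, it only sheds the somas. Glial processes could still raise it, though usually less than SM. I couldn't prove glia responsible, but I would rename the endpoint effective MR radius and calculate enrollment for both estimates.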